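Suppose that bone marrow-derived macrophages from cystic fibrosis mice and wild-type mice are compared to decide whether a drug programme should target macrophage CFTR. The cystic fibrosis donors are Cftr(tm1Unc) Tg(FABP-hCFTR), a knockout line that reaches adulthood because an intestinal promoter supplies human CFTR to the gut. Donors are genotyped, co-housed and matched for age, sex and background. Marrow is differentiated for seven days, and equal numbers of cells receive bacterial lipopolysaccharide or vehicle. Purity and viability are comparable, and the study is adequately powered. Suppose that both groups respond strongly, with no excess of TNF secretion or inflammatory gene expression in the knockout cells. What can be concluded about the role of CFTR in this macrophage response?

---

With adequate power, matched donors and comparable cultures, we have little reason to blame noise or cell quality. Concealing a twofold excess of TNF would take roughly half as many responding cells in the knockout wells, which the counts, purity and viability exclude.

A strong stimulus could hide a shift in sensitivity, since two cultures at ten and twenty times their half-maximal doses would give about 91 and 95 percent responses. However, a strong response does not itself imply saturation, and greater maximal output would still show. Seven days of culture also allows several divisions, diluting influences from the diseased animal, but that helps when our question concerns the macrophage's own CFTR.

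That leaves whether these cells really lack CFTR. They carry the human transgene, and an intestinal promoter need not be perfectly silent elsewhere. Macrophages normally express very little CFTR, perhaps a hundredth to a thousandth of the level in gut epithelium. If the transgene supplies something near normal gut levels, leakage of just 0.1 to 1 percent could match the macrophage's usual supply. Even less might suffice, because partial CFTR function prevents much of the disease. Human CFTR evidently works in mice, since it rescues their intestines, and genotyping cannot tell us where it is expressed. We therefore risk comparing two groups that both have enough.

We can conclude that macrophages from this line show no excess response under these conditions, but not yet that CFTR is dispensable. I would put unintended rescue at less than even odds, though high enough to matter for a drug programme. Before deciding, we should measure human CFTR RNA in these cultures against mouse Cftr in wild-type macrophages, using calibrated assays with controls for genomic DNA. If it is absent or far below the native level, the negative result stands for this response. If it is appreciable, we should repeat the comparison using a myeloid knockout without the transgene.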